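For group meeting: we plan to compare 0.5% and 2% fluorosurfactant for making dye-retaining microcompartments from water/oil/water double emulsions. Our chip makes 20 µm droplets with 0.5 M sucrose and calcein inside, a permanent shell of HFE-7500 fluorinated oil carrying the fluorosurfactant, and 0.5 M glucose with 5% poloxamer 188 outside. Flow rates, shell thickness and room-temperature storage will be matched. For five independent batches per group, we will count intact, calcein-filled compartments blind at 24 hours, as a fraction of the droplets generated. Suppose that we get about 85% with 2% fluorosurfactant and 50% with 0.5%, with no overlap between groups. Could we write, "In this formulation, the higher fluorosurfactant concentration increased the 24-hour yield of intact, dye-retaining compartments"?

Let's see what could make those counts mean something other than what the sentence says. Sucrose inside and glucose outside is a familiar recipe for lipid vesicles, where the middle solvent has to leave and a bilayer has to form. Here the oil stays, so the fluorosurfactant only has to keep the core from merging with the outside. And you say "compartments", which makes no claim about a membrane.

Water can still cross the oil, so could osmosis be responsible? The sugars roughly balance, and 5% poloxamer is only about 6 mM. Even allowing for its nonideal behavior, I'd expect a modest volume change, with the same driving force in both groups. Neither sugar dissolves appreciably in fluorinated oil, so that balance should last.

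Then there's the dye. Extra fluorosurfactant can ferry some dyes through oil, but calcein is highly charged, and such leakage would work against the 2% group anyway. Self-quenching could make brightness a poor measure of how much remains, but you're counting filled compartments, and a burst one loses its dye to a vastly larger bath.

Could the counting favor one group? HFE-7500 is dense, but with size and shell thickness matched, both groups should settle alike. You count blind, and your denominator is the droplets generated, so those that vanish still register as failures. The extra surfactant might help mainly in the first seconds after formation rather than during storage, which would matter if you claimed slower decay. But "24-hour yield" covers both.

Finally, five independent batches per group with no overlap gives an exact two-sided rank-test p of about 0.008, and 35 percentage points is a large gap. You've also limited the claim to this formulation. So yes, with those results, you could write the sentence exactly as it stands.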